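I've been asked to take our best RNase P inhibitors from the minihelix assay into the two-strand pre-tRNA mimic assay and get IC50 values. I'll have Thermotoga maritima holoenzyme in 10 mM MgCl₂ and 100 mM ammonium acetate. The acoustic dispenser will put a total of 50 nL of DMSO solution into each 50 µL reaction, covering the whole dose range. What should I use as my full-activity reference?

This is the move where solvent can matter, since the enzyme handles 30% DMSO with the minihelix in high salt but, going by hands-on experience, only some 2% with the mimic in this buffer. Doses needing more would have me checking rates and considering PEG 200. However, 50 nL in 50 µL is 0.1%, about twentyfold below that limit, so ordinary vehicle wells are the right reference. I'll keep the DMSO stocks, give the controls the same 50 nL, divide each initial rate by the control rate and fit the curves.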